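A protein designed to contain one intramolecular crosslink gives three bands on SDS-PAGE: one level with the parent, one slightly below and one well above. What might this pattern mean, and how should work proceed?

Most likely you have a mixture of open monomer, correctly crosslinked monomer and intermolecular dimer. An internal link makes the denatured chain more compact, so the slightly lower band is probably the one you want. The upper band should be near twice the parent's mass if it is a dimer.

First, run fully denatured samples with and without fresh reductant beside the parent, and get an intact mass. Block free thiols with 20 mM iodoacetamide before heating, so that links cannot form in the sample buffer. Assuming your intended link is not itself a disulfide, read the results as follows.

- The lower band could instead be a proteolytic fragment or, with amber suppression, a truncation. A full-length mass or a blot for both termini excludes these.
- The parent-level band may be slow to close, or unable to close because of misincorporation or a glutathione adduct. Mass spectrometry usually distinguishes these.
- An upper band that disappears on reduction is disulfide-linked. If it persists, suspect intermolecular crosslinking, or a contaminant if it also appears in the parent preparation.

Some addition reactions leave the mass unchanged, so confirm the link by digesting the lower band and finding the joined peptides by LC-MS/MS.

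Then try to drive closure. For a cysteine and an electrophile, incubate at 5 to 10 µM, pH 8 to 8.5 and 25 to 37 °C without thiol reagents, sampling at 0, 2, 6 and 20 hours. Dilution favours the internal reaction. If the middle band converts to the lower one, scale up and concentrate only afterwards. If nothing changes and the reactive groups are intact, their geometry is probably poor, so try two or three other pairs of positions. Misincorporation calls for more unnatural amino acid or a better synthetase, while dimer already present in the lysate calls for gentler expression. With chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, His tagging with nickel purification may give dimers even at a good site. In that case, before changing positions, express it untagged, purify by ion exchange and rerun the gel after a night at pH 8.5.

Gel filtration should remove the dimer but will rarely separate the monomers. Open protein with a free cysteine can be captured on thiol-reactive resin. Aim for at least 90% closed monomer before measuring stability or activity.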